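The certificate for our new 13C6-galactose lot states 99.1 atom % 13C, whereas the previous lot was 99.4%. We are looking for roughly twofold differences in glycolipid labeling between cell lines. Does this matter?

No, that difference won't matter for a twofold comparison, so go ahead with the new lot.

Atom % describes each carbon position, so the fraction of galactose molecules with all six carbons labeled is about 96.5% at 99.4 atom % and 94.7% at 99.1. Your fully labeled signal will therefore be about 2% lower for a lipid carrying one labeled hexose, about 4% lower for two and about 5% lower for three. That is within ordinary replicate scatter, and it cancels when you compare the same labeled species between lines given the same lot.

A few routine habits cover the changeover:

- Use one lot for all the lines within an experiment, and record which it was.
- If your isotope correction software asks for tracer purity, enter 99.1% for the new runs and keep 99.4% for the old ones.
- Keep the same tracer concentration and labeling time, since there is nothing worth compensating for.

You don't need a bridging experiment or to repeat earlier work. Your effort is better spent matching confluence and recording growth rates, because a faster-growing line accumulates a larger labeled fraction simply by making new membrane.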